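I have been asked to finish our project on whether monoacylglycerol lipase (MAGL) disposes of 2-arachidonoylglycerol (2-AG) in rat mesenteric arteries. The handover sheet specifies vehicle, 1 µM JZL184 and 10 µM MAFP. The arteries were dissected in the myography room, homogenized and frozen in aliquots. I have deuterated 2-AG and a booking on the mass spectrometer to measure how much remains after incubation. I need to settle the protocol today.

I should keep 1 µM JZL184 and 10 µM MAFP and run the assay as written. These are ordinary concentrations for a homogenate, and I want strong inhibition.

They would worry me if I were measuring relaxation in phenylephrine-contracted segments. There, JZL184 above about 300 nM or MAFP above about 30 nM reportedly lowers tone unaided, which can pass for a better response to 2-AG. The exact thresholds are uncertain, so that experiment needs low concentrations and an inhibitor-only tension control. My arteries have been homogenized, though, and my readout is the amount of labelled lipid. There is no contraction to lose, and cutting the concentrations would only risk leaving enzyme active.

Here is my order of work:

1. I will thaw the aliquots on ice and match their protein concentrations, splitting each animal's material across all three treatments.
2. I will preincubate with inhibitor or vehicle for 40 minutes, keeping the solvent equal. Both compounds bind covalently, so timing needs to be consistent.
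3. I will add 1 µM deuterated 2-AG and incubate for 20 minutes. A sample stopped immediately will give the starting amount, and a buffer-only tube will reveal losses unrelated to tissue.
4. I will stop the reactions with cold organic solvent, add a distinguishable internal standard and extract the lipids.
5. I will measure labelled 2-AG plus labelled 1-AG, because otherwise isomerization would look like hydrolysis.
6. I will calculate percentage remaining as 100 × (summed amount at 20 minutes)/(summed amount at time zero), then compare treatments within each animal.

I expect little substrate to remain with vehicle. Protection by both inhibitors would support a role for MAGL. Extra protection by MAFP could reflect the other hydrolases it blocks, so I will lean on JZL184 when attributing the activity. The concentrations on the handover sheet can stand.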